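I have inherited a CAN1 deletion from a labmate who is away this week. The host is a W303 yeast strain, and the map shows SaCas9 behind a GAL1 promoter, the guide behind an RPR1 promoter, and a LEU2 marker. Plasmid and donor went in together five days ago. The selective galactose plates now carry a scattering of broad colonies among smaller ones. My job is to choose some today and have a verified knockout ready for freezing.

Does size deserve any say in my choice? It would if GAL1 drove both the nuclease and the guide from separate copies. Recombination between those repeats tends to give big colonies that are seldom edited, and I would then go for the little ones.

Looking over the map again, I count GAL1 once. The guide runs from RPR1, so that route to a broken plasmid is closed. Uneven growth also occurs with single-GAL1 vectors, and by itself it gives me no grounds for preferring either end of the range.

I'll pick as I normally do, taking ten colonies that I can lift without touching a neighbor, broad ones included. After restreaking, I'll amplify across the locus from outside the donor arms, with the parent as the full-length reference. Anything showing only the shorter deletion band goes for sequencing. Once I have a correct clone, I'll let it lose the plasmid, make sure it grows like the starting strain, and freeze it.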